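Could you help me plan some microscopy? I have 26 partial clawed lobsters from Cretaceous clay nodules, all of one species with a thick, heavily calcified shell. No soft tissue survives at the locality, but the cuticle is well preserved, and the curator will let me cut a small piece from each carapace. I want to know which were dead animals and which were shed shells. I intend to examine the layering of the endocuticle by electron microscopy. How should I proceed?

Your approach suits this material. Decapods resorb inner cuticle before moulting, so a shed shell can show loss of lamination. That reasoning fails in thin-shelled prawns, whose moults can keep even their fine inner laminae. Your animals are thick-shelled lobsters, the kind for which the criterion was developed, so go ahead.

1. Photograph each fossil before cutting. Record the position of the carapace relative to the limbs and pleon, along with any signs of transport or rapid burial.

2. Sample the same region of every carapace, avoiding weathered patches. Leave some matrix attached and mark the outer face.

3. Embed each piece and prepare a flat section perpendicular to the surface. Broken edges are harder to read because layers separate and the two faces are easily confused.

4. Image the full thickness at several points, using the same magnifications throughout. Score the endocuticle lamination as intact, lost or unreadable. Recrystallised or damaged areas count as unreadable.

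5. Enter intact lamination as "probable carcass" and loss of lamination in otherwise sound cuticle as "probable moult". Leave unreadable samples unassigned.

6. Compare these entries with your photographs. The criterion rests on few specimens even in lobsters, so check it against any fossils that can be assigned from their arrangement alone. Given quiet water and quick burial, a missing carapace with the sternum, limbs and pleon still joined suggests a moult. If such fossils repeatedly disagree with your scores, withhold the assignments that rest on cuticle alone.

7. Report the three totals and the evidence behind each entry. Keep thinning and inner-surface abrasion out of the decision, since neither is an established indicator.

The lack of muscle tells you nothing here, because carcasses at your locality have lost it too.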